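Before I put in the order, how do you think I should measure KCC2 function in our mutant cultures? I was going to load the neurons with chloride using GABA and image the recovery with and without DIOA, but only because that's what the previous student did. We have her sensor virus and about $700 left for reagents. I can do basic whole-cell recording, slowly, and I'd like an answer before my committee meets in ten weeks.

I'd keep the imaging assay but order VU0463271 instead of DIOA, which is poorly selective and can harm cells. You already have the virus, and imaging will give you more cells in ten weeks than slow patching. The inhibitor, bumetanide and TTX should roughly fit your budget, but get quotes first.

Transduce mutant and control cultures around day 5 to 7 and image at day 14 to 18, at 32 to 34 °C. Include 1 µM TTX and 10 µM bumetanide to suppress firing and NKCC1. Load for about a minute with 100 µM GABA in 20 to 30 mM potassium, since GABA alone may barely load mature neurons. Wash quickly, follow recovery for ten minutes, then repeat in 10 µM VU0463271, with vehicle repeats on other coverslips.

Your measure is the inhibitor-sensitive recovery rate, compared at the same sensor ratio so that unequal loading doesn't mislead you. Aim for four coverslips per genotype from each of three preps, and check pH in a few if the sensor is YFP-based.

Start staggered cultures and test the virus now, as stored aliquots can lose titer. If you have no clean recoveries by week four, switch to whole-cell recording with about 30 mM pipette chloride and measure the GABA reversal shift in VU0463271.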